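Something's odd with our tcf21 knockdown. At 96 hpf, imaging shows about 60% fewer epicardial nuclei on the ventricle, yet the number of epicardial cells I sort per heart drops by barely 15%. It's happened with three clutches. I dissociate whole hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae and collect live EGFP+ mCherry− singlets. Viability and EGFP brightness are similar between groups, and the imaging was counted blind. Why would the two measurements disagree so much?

Most likely the two measurements count different populations, and I'd suspect your mCherry gate first. With these reporters at 96 hpf, some ventricular epicardial cells are weakly mCherry+, so your gate drops them and probably enriches for bulbus (outflow tract) epicardium, which tcf21 loss seems to spare. Whole hearts also contain tcf21+ cells around the atrium and in attached pericardium. If ventricular cells make up only a quarter of your control sort, losing 60% of them gives exactly a 15% drop.

Ventricular epicardial cells that stay attached to cardiomyocytes, or carry their mCherry membrane fragments, get discarded too. Less likely, sparse knockdown epicardium dissociates more easily, and better recovery masks the loss.

How much the gate costs you is uncertain, so reopen your flow files and count all live EGFP+ events before the singlet and mCherry gates. A larger difference there implicates gating. Then recount your existing stacks by region, checking single optical sections for dim epicardial mCherry, and image a few dissected hearts to see what comes along. If the imaged total falls by only about 15%, spared regions are enough to explain it. If it falls much further but ungated counts don't, suspect dissociation.

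Next time, trim off the bulbus and atrium, add counting beads, and sort some double positives onto a slide. If they are single epicardial cells, include them or collect them separately. If they have red material attached, digest slightly longer. Meanwhile, trust the imaging for the ventricular phenotype, since profiling the current sorts could mostly reveal regional differences.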